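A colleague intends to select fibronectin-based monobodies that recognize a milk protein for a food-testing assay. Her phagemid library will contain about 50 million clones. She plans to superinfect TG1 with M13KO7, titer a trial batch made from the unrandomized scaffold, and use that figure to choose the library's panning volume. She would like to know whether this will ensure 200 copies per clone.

The plan needs a titer from the library itself, because a parent scaffold can produce well while its variants produce poorly. This is known for RECK CC4 libraries, which fall several logs below their parent when F-positive cells are superinfected with the gene 3-deleted helper CM13d3. Whether monobodies packaged with M13KO7 do likewise is an open question, so a small comparison should decide her protocol.

She should superinfect two small library cultures and two parent cultures in parallel, then titer all four on TG1. Her target requires 10^10 colony-forming units of library phage in the volume she pans.

If library and parent are close and that target is met, she should carry on with superinfection. If the library trails by orders of magnitude, the first thing to try is electroporating its purified plasmids into DH5alpha already carrying the helper. She should adopt that route if it restores the titer and delivers around 150 million transformants, enough to keep about 95% of evenly represented clones.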